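What does a titre leave out? I have been reading that a virus strain can seem to grow poorly against another at equal infectious dose, probably because its stock contains uncounted defective particles that interfere. An independently prepared stock should help distinguish strain from preparation. My general note is that repeating an experiment from one tube also repeats that tube's peculiarities.

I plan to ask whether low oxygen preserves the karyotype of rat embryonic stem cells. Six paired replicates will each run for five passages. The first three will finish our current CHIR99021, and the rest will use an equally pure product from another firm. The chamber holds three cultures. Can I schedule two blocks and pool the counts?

My blocks would draw on separately made materials, and anything their certificates overlook could put a step between them. Stated purity is my titre, and the two bottles are my stocks. If the later block were worse, I would probably blame cell age or the chamber, and pooling would overstate the line's usual instability. Unlike the virologists, I have no evidence that a lower dose helps.

The specific risk is that switching CHIR99021 suppliers can double aneuploidy or more within about three passages. Growth and cell death needn't warn me, and the mechanism is unsettled. I will therefore try to reserve one proven lot for all six replicates. Failing that, I will first schedule six days of side-by-side culture, one karyotyped vial divided between products, plus time to score about 55 metaphases each. The working stock stays in the old compound until the interval excludes a difference large enough to matter, and every count gets its supplier and lot recorded.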